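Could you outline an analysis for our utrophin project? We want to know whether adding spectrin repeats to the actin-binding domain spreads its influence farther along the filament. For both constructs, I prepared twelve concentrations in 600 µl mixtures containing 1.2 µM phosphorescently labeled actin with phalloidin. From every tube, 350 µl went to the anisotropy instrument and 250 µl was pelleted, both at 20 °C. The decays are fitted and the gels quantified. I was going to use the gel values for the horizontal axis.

Your gel values are the right choice. I ask for new binding measurements when someone pellets concentrated actin and predicts occupancy in a dilute optical sample, since that prediction can fail in a construct-specific way even after depletion is included. Your two readings share a tube and a temperature throughout both series, so you can go straight to the analysis.

Start by pairing the aliquots. For each tube, express the pellet as moles of utrophin construct per mole of actin protomer, and call that v. This keeps tighter binding by the longer construct from being read as longer reach.

Obtain the angular amplitude for the partner aliquot from θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], where r0 is the anisotropy at the start of the decay and r∞ is its final level. Smaller angles mean more restricted motion.

Graph the twelve pairs for each construct and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Undecorated actin defines θ0, and θsat is the angle approached at saturation. Put a linear fit alongside, because you can only argue that the effect spreads cooperatively if the curved model is convincingly better.

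Present n and the total restriction, θ0 − θsat, individually and with uncertainties. Your question is mainly about n, an approximate count of the protomers influenced by each bound molecule. A larger n with similar total restriction would support the idea that the repeats extend the reach. For the effect of one molecule at low coverage, multiply the two.

Finally, make sure neither construct is bundling the filaments. Follow turbidity, and measure FRET after mixing donor-labeled filaments with acceptor-labeled ones. Include 20 mM MgCl2 to show what a positive looks like, and bear in mind that FRET can overlook loosely packed bundles.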